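Can you still detect something after a preparation that ought to remove it? Users of our mass spectrometer dissolve basement membranes, the thin sheets supporting tissues, with collagenase and trypsin. Collagenase makes fragments that routine searches overlook, yet collagen IV remains among the strongest signals, probably because its resistant end domains supply easily detected peptides.

Likewise, an antibody against the lipid 9-O-acetyl-GD3 might seem useless on a protein blot. Extracts of pre-B leukaemia cells nevertheless give many bands, probably because proteins bear similar sugars that withstand electrophoresis and transfer. Both measurements seem to need only a small, durable feature.

Users of our capture microscope should bear this in mind.

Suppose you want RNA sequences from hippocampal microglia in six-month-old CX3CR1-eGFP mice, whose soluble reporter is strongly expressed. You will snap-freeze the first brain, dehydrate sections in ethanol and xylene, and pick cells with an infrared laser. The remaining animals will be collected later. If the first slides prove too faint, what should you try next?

Faint slides invite the conclusion that an unsecured signal cannot survive processing. But one failed preparation doesn't show that, particularly when the starting signal is plentiful. Here the solvents stand where collagenase and electrophoresis stood, and you need just enough eGFP to locate a cell. Turning to paraformaldehyde would underrate that remainder and lower both RNA yield and quality. Unlike the collagen signal, however, this one does need help, of a kind the comparisons cannot predict.

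We recommend sucrose, with no fixative. It keeps bright cells identifiable after xylene and allows an RNA integrity number above 8, possibly by limiting freezing damage and leakage. Perfuse the next mouse with 20 ml of PBS and 20 ml of 20% sucrose in PBS. Refrigerate the brain overnight in 30% sucrose, then freeze it in isopentane at −40 °C. Before collecting the rest, bring us a pilot slide so that we can check visibility after drying and measure integrity in the leftover tissue.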